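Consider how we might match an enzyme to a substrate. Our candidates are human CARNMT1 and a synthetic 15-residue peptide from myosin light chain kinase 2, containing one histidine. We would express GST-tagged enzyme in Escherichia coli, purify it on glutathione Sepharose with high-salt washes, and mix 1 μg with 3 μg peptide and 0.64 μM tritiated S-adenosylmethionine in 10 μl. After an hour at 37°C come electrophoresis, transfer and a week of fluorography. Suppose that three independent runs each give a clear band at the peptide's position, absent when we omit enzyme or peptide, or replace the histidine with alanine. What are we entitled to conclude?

Your glutathione Sepharose could carry over a bacterial methyltransferase, and omitting the enzyme would remove that contaminant too. To explain the band, though, it would have to survive high-salt washing and recognise this human peptide in a histidine-dependent way. E. coli has no established activity of that kind, whereas CARNMT1 already methylates the histidine ring of carnosine. I consider contamination unlikely, and the GST tag has no methyltransferase activity of its own.

The labelled S-adenosylmethionine could also stick to the peptide or methylate it chemically. However, either process should occur without enzyme, and denaturing electrophoresis removes noncovalently bound label. Enzyme automethylation would run much higher, and a labelled enzyme fragment should persist without peptide. Your controls cover these alternatives.

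You can conclude that recombinant CARNMT1 methylates this peptide in vitro, almost certainly on its histidine. With only 6.4 pmol of methyl donor against roughly 2 nmol of peptide, and a week's exposure, the band says little about efficiency. It also leaves open whether the intact kinase is methylated in cells. A catalytically inactive mutant would formally confirm the attribution, and methylhistidine analysis would identify which ring nitrogen is modified, but your enzyme and peptide match stands on the present evidence.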